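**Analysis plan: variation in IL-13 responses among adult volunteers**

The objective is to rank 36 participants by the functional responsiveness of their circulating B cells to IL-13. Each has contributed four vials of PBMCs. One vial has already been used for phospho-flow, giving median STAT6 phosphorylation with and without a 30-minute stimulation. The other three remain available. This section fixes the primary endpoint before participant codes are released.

Conventional ranking by pSTAT6 risks overrating participants rich in truncated IL-13Rα1, which sustains phosphorylation while blunting downstream responses. That measurement will therefore be secondary.

The primary endpoint will be CD23 induction. Negatively selected B cells will spend 24 hours in either 20 ng/mL IL-13 or medium alone. Participants will be ranked by the CD23-positive percentage of live CD19-positive cells under IL-13, less the percentage in their time-matched control. Because supporting donor data are scarce, we will plot the endpoints together to identify disagreement and reassay the extremes from another vial.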